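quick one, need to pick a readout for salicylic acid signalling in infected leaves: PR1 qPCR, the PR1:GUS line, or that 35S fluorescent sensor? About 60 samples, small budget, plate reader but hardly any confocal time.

Use the PR1:GUS line with a fluorometric MUG assay, provided your plate reader does fluorescence. It is cheap and quantitative, and 60 samples take about a day.

- Collect equal numbers of discs from infected and mock leaves at about 24 hours, adding 48 hours if you can. Use five or six plants per treatment, freeze the discs and store them at -80 °C.
- Grind each sample in about 200 µl of GUS extraction buffer (50 mM sodium phosphate at pH 7, 10 mM EDTA, 0.1% Triton X-100 and 10 mM mercaptoethanol), then spin it down.
- Incubate 10 µl of extract with 90 µl of 1 mM MUG in the same buffer at 37 °C. At 0, 30 and 60 minutes, stop 20 µl in 180 µl of 0.2 M sodium carbonate.
- Read in a black plate at 365 nm excitation and 455 nm emission against a 4-MU standard curve, and normalise the rate to protein by Bradford assay.

Include leaves treated with 0.5 to 1 mM salicylic acid as a positive control, and infected non-transgenic leaves for background. Infected tissue accumulates blue-fluorescent compounds, so use the slope rather than a single endpoint. Try a few extracts first, as strongly induced ones may need diluting to stay linear.

Choose qPCR instead if you are comparing mutants that lack the reporter, or need to see expression rise and fall, since GUS is stable and accumulates. Sixty samples in duplicate with PR1 and two reference genes come to about four plates, plus RNA preps and cDNA. If your reader only does absorbance, you can still use the GUS line with the substrate PNPG at 405 nm, though it is less sensitive.

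I would skip the sensor, which is likely to need confocal time and reports the hormone level rather than the downstream response. Freeze a spare set of discs so you can confirm the key comparison by qPCR without repeating the infection.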